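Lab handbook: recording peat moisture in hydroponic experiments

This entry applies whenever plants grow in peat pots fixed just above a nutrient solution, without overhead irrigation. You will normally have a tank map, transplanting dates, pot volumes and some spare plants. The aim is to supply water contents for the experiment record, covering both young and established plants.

1. Measure the gap and pot height, because water rises less readily across wider gaps.
2. Examine roots where they hang, because lifting can stick them together.
3. Mark each pot as having no submerged roots, separate roots, or a continuous wet bundle. This matters most, because suspended peat is not necessarily dry. Even three touching roots can wick solution across 1–2 cm and sustain more than 70% water by volume, while unconnected pots may drop below 30%.
4. Sample all categories after transplanting and again once plants establish, because dry pots can become very wet when roots cross.
5. Oven dry the samples. A gram of water occupies one cubic centimetre, so percent water equals 100 × grams lost / pot volume in cubic centimetres.
6. Enter each category's frequency and moisture, because an overall average conceals the extremes.
7. Separate a few bundles and watch for drying against intact controls, because the guide values come from informal observation. Expect less wicking with tap-rooted crops such as lettuce or with water-repellent peat.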